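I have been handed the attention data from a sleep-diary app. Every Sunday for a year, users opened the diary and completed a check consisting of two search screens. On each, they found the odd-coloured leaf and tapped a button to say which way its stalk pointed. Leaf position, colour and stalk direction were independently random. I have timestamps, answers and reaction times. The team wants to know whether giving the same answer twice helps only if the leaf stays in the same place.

My first thought is to compare each second screen with the one before it. What could that miss? In a continuous block, priming can look tied to position one trial back while responses from two or more trials back help elsewhere. With such data I would examine several lags and compare graded transfer with complete and absent transfer.

But these sessions contain two screens. For any second screen, the response two trials back is a week old, with a week of ordinary phone use in between. There is no recent run of responses to leave short-lived traces, so the simple comparison fits the job.

First, I will pair the screens by user and timestamp, before filtering, so that I never accidentally link different Sundays. I will mark whether the answer, position and colour repeated within each pair.

Second, I will remove incomplete pairs, pairs containing an error and times outside limits fixed beforehand. I will count errors in each condition too, in case faster answers are merely more careless.

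Third, I will agree with the team on the smallest saving that would matter, before any of us sees the estimates.

Fourth, I will model second-screen time using answer repetition, position repetition, their interaction and colour repetition. Users contribute many pairs and own different phones, so each gets a random intercept, along with random slopes where the data support them.

Finally, I will extract the switch-minus-repeat saving for leaves that stayed and leaves that moved, plus the difference, all with confidence intervals. If staying produces a saving and the interval for moving rules out our agreed amount, I will report that the benefit in this check is specific to position. If that interval includes both zero and a worthwhile saving, I will tell the team that the data leave it open.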